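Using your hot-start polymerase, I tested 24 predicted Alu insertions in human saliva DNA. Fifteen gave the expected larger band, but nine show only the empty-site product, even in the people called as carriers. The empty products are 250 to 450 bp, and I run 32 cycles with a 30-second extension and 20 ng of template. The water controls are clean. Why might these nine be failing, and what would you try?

My best bet is that the shorter empty allele is outcompeting the filled one in heterozygotes, although some of the nine may be false calls. An Alu adds about 300 bp, making your filled products roughly 550 to 750 bp. Thirty seconds is marginal for those with a Taq-based enzyme, and the GC-rich body and poly(A) tail add to the disadvantage. If the failures are mostly your longer amplicons, that supports this explanation.

Rerun the nine with a 60 to 90 second extension and 35 cycles, with and without 1 M betaine or 3 to 5% DMSO. Lower the annealing temperature by about 2 °C with additives. I'd also use 50 ng of template, since some saliva DNA is bacterial. Include a confirmed heterozygote from your fifteen successes, and load plenty on a 1.5 to 2% gel, because the upper band can be faint.

False calls are the next possibility, and the quickest check is to view the reads in IGV before repeating anything. Real insertions usually show clipped reads at both junctions, a poly(A) tail and a target-site duplication of about 7 to 20 bp. Be doubtful of calls supported only by read pairs, especially within one library fragment length of a reference Alu, where ordinary pairs can mimic an insertion. Less often, a false call comes from a 7SL RNA gene or pseudogene, which resembles Alu, so check RepeatMasker for 7SLRNA within about 200 bp. A predicted homozygote giving only the empty band also suggests a wrong call or a misplaced assay.

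The third possibility is primer placement. If the predicted breakpoint is off, both primers may sit on the same side of it, or a SNP under one primer may prevent the insertion allele from amplifying. Check both in the same reads, and redesign in unique sequence at least 100 bp either side.

For any that remain, pair a flanking primer with an outward-facing primer inside the Alu, which removes the competition. Try both orientations if the strand is uncertain, include a noncarrier, and Sanger sequence the product from the side away from the poly(A) tail. If neither junction amplifies while a known insertion does, I'd record the call as probably false.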